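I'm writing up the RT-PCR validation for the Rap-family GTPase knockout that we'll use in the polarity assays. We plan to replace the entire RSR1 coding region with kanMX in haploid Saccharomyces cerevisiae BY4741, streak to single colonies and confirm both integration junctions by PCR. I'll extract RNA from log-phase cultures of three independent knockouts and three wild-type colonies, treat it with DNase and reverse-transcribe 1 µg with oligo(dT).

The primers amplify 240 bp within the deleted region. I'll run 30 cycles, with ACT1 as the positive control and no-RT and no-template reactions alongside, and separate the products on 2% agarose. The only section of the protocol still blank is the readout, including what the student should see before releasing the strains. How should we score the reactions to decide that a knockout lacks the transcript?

Because the whole RSR1 coding region is being removed and your primers lie inside it, a correct haploid knockout has no template for the 240 bp product. There is no second allele or truncated message to account for, and any transcript running out of kanMX will lack the primer sites. Presence or absence on a gel is therefore the right readout, and it does not matter if the reactions plateau by 30 cycles.

Your controls cover the realistic ways of being misled. Genomic DNA could give the same product as cDNA, but the DNase treatment and no-RT lanes address that. ACT1 will expose failed extraction or reverse transcription, and the wild-type samples will show that the assay detects the less abundant RSR1 message, as I fully expect it to in log-phase cells. A rare clone retaining an extra RSR1 copy could pass both junction checks, but your internal primers should then reveal its transcript.

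Go ahead as planned. For the readout, I would write: "Score each reaction as band present or absent at the expected size, comparing knockout and wild type on the same gel at the same exposure. The run is valid if all three wild-type samples show the 240 bp RSR1 band, all six cDNA samples show a clear ACT1 band, and the no-RT and no-template reactions show neither product. Repeat any run that fails these conditions. Release each knockout that has both junctions confirmed and no 240 bp band in a valid run, and record its RSR1 transcript as not detected."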